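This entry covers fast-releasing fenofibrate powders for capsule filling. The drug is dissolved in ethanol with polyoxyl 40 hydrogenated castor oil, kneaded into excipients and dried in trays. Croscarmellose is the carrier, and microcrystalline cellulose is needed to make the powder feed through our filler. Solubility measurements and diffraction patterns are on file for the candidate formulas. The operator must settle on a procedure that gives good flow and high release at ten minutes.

Load the croscarmellose alone, and add the microcrystalline cellulose (MCC) after drying. Drying everything together can slow or speed release relative to a dry blend, and high solubility and low crystallinity cannot guarantee a fast powder.

1. Dissolve one part drug and 0.25–0.75 parts surfactant in minimal ethanol, so little needs evaporating.
2. Knead with about 2.5 parts croscarmellose, so the drug deposits on the swelling carrier.
3. Dry at 40 °C for a day and sieve to 0.3–0.85 mm, since granule size affects release.
4. Blend in dry MCC for flow until 100 × (tapped density − bulk density) / tapped density is about 20% or less.
5. Compare early dissolution with a dry blend and with the identical composition dried with MCC, matching granule sieve fractions. This check is essential because the recipe's evidence covers only ezetimibe, and results vary between labs.
6. Choose the route, then the surfactant level, from those curves. Extra surfactant may do nothing for a slow route.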